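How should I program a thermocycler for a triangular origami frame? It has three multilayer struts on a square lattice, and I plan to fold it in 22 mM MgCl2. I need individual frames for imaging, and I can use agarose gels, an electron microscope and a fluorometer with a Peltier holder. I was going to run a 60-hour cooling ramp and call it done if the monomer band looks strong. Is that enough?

A strong monomer band could persuade you that the ramp is ideal while you overlook the material above it. For multicomponent origami in 18–24 mM MgCl2, a ramp that long gives many more multimers and aggregates than 1–4 hours spent in the narrow range where folding occurs. The monomer band is about the same either way. The evidence is qualitative and covers a few designs from one design tool, so treat this as the likely outcome for your frame.

Find that range and restrict the anneal to it:

1. Put 250 µL of your mixture, containing 10 nM scaffold and 100 nM staples, in the fluorometer. Set both excitation and detection to 350 nm to follow scattering.
2. Denature at 67 °C, then descend in 1 °C steps, recording for 30 minutes apiece. Hurrying can make the range look lower than it is.
3. Note the steps with big gains in intensity. These are your folding window.
4. Give fresh mixture 15 minutes at 67 °C, then 30 minutes per degree across the window. Allow up to an hour wherever the signal was still climbing.
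5. Bring it rapidly to 4 °C.
6. Run a gel and inspect the entire lane, since scattering can't tell frames from clumps. Verify the shape of the leading band's particles by electron microscopy.

If the fluorometer is booked, 65–58 °C is a reasonable first try for square-lattice struts. It can miss, as some designs fold slowly in the mid-50s.

Finished particles might stick together during prolonged warmth, or during slow cooling under 40 °C. Neither explanation is established, and this schedule cuts out both stages.

Fold part of the same mixture on your ramp and compare equal loads. If the short run folds incompletely, widen the window or extend the holds. If it gives a cleaner lane and a similar monomer band, switch to it.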